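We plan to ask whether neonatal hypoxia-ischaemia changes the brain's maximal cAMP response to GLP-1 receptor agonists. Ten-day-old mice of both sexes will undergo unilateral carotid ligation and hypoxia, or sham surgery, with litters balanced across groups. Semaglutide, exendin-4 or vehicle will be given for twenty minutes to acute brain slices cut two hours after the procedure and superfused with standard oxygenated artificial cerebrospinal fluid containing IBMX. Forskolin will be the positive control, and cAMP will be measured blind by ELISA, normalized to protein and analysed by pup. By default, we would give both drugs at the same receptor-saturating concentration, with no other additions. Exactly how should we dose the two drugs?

Your ELISA will register cAMP accumulated across the slice while its breakdown is inhibited. A low value could reflect a smaller maximal response, but it could also mean that too little active peptide reached the receptors, so the dosing depends on whether either drug could fall below saturation.

The obvious candidate is albumin binding. Semaglutide's fatty diacid chain leaves very little of it free in plasma, whereas exendin-4 has no such anchor. However, your artificial cerebrospinal fluid contains no albumin, and superfusion will dilute any that leaked into injured tissue, so no correction is needed. Their different half-lives and brain entry are likewise irrelevant in a bath, and both resist DPP-4, making substantial degradation unlikely during twenty minutes of continuous supply.

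Adsorption to tubing and slow diffusion into tissue could also lower exposure. Without albumin, though, both drugs act at low nanomolar concentrations or below. Starting from 1 µM, even a hypothetical 90% loss leaves 100 nM, which would give about 95% occupancy for an assumed dissociation constant of 5 nM. Modest differences in affinity hardly matter on that plateau. Both are full agonists for cAMP, and any desensitization is part of the twenty-minute response you are comparing.

A high value could instead come from endogenous transmitters released by injury, but vehicle slices with IBMX provide that baseline in each group. Forskolin will help show whether a reduced response reflects a general loss of viable cells or cyclase capacity. Neither possibility calls for dosing the drugs differently.

There is little risk that equal dosing will distort the comparison, so go ahead with your default. Give each drug at the same saturating molar concentration, for which 1 µM is a reasonable choice, for twenty minutes in your IBMX-containing solution, with matched vehicle and no other additions.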